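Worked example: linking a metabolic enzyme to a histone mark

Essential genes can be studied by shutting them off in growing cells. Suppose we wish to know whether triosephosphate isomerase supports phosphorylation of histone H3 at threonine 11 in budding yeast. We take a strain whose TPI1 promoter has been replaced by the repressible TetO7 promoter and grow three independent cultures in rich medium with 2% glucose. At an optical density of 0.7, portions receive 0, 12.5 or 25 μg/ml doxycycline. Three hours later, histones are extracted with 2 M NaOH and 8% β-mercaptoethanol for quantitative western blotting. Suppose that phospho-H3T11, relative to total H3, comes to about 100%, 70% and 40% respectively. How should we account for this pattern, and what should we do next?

Let's imagine that the blots are sound but our conclusion is wrong. What could the untreated cultures and total H3 have missed? Doxycycline dose changes together with repression, so the drug itself might lower the mark, perhaps by inhibiting mitochondrial translation. It would have to remove 60% of the signal within three hours. Yet yeast in 2% glucose mainly ferment, existing respiratory proteins persist, and these doses are generally well tolerated. A drug effect that large is unlikely.

We should also ask whether three hours can deplete an abundant, stable enzyme. That allows at most about two doublings, leaving roughly a quarter to a half of the starting protein. Whether this restricts flux depends on expression from the replacement promoter, so we should measure it. Partial depletion is compatible with a partial loss of the mark, although dose need not map neatly onto protein level.

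Now we can connect the chemistry. Tpi1 converts dihydroxyacetone phosphate into glyceraldehyde 3-phosphate, feeding lower glycolysis. This supplies phosphoenolpyruvate, which the pyruvate kinase Pyk1 uses to phosphorylate H3T11.

Our best reading is therefore that Tpi1 supports H3T11 phosphorylation, probably indirectly through glycolytic supply. Next, we should confirm Tpi1 depletion, give the same doses to the parental strain with its native promoter, and rescue with doxycycline-insensitive TPI1. We expect the mark to hold steady in both controls. Measuring phosphoenolpyruvate and growth alongside will help distinguish substrate shortage from a general slowdown.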